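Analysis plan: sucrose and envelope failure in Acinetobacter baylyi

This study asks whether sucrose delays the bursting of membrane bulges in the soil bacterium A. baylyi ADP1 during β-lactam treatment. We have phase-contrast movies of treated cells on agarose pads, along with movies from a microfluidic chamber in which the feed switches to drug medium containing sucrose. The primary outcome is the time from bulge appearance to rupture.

The reference group will be a new flow-only control, using the same chamber, flow rate, drug and medium switch without sucrose. Even gentle flow can detach bulges. Attached bulges enlarge toward rupture, since membrane tension is pR/2 for turgor pressure p and radius R, whereas detached ones stop growing and persist. A pad reference would credit sucrose with any delay caused by flow.

1. We will image at least every two seconds, for long enough to capture bulges lasting tens of minutes.
2. Timing will start when the fitted radius exceeds 0.2 μm. In cells with several bulges, we will time the first to rupture.
3. We will score detachment when a gap opens or a bulge moves independently, then follow bulge and body separately. Stalled growth will prompt closer inspection.
4. Timing will stop at rupture, with radius taken from the preceding frame. Events shorter than one frame or one second, whichever is longer, will be counted separately. Bulges that leave view or outlast the movie will be censored.
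5. Each condition will have its detached fraction reported, with lifetimes shown both including and excluding detached bulges. Detachment will be analyzed as a competing outcome, because long-lived bulges have more chances to detach and deleting them also introduces bias.
6. We will use bootstrap intervals and distribution-free comparisons, expecting roughly exponential lifetimes.
7. We will plot radius against time for the longest survivors. Plateaus after separation will implicate detachment. If attached control bulges also outlast those on pads, we will examine other platform differences and repeat with flow reduced or stopped.

Evidence for the flow effect is limited and comes from E. coli, and detachment's share of the delay is unknown. These scoring rules are precautions rather than a validated correction, so our control must establish whether the effect occurs here.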